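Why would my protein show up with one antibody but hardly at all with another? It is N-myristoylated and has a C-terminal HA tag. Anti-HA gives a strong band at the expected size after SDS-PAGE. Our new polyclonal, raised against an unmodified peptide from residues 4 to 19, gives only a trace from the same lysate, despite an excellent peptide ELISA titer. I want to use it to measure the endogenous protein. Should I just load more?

Myristate can hide a protein from antibodies raised against its unmodified N-terminal region, even when the immunogen skips Gly2. Neither SDS nor a polyclonal serum guarantees otherwise. Your trace may be the few molecules that escaped modification, and loading more would still measure only those.

This behavior is documented for only one serum, so test yours. Express a tagged Gly2-to-alanine mutant beside the wild type, and confirm with tritiated myristate that only the wild type is labeled. Run serial dilutions and probe with both antibodies. If there are palmitoylation sites nearby, add cysteine mutants in both backgrounds, because changing Gly2 usually prevents that lipid's attachment as well.

Now compare serum-to-HA ratios where the signals are linear. Similar ratios suggest that your serum sees both forms and is simply weak on blots. A far lower ratio for the wild type indicates that it mainly sees unmyristoylated protein. In that case, get an antibody against a distant part of the protein for your endogenous measurements, or you could badly underestimate the amount.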